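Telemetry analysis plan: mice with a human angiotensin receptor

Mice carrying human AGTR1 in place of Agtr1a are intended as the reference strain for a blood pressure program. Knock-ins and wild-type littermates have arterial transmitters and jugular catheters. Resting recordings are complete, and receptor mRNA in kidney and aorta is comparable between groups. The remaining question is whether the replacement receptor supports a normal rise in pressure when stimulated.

The usual approach is to inject one strong agonist bolus and compare peaks, but this favors a finding of normality. With enough ligand, even the natural one, a less sensitive receptor reaches the same ceiling. We will therefore pair a dose just large enough to work in littermates with a higher dose of the same ligand.

1. Use angiotensin II, because the mice produce it. A synthetic substitute might act equally on receptors that respond differently to the native hormone.

2. Measure G protein activation across concentrations in cells expressing equal amounts of each receptor. Calculate k as the human receptor's half-maximal concentration divided by the mouse receptor's.

3. Titrate wild-type mice in three- to fivefold increments, and select approximately the smallest bolus that reliably raises pressure. This choice matters most. Under response = maximum × dose/(dose + ED50), separation peaks at √k times the wild-type half-maximal dose, ED50. A tenfold potency loss opens a gap of about half the maximum there, but under a tenth at 100 times ED50. The model is only a guide, and doses cannot be borrowed from other receptors.

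4. Give each animal vehicle, the selected bolus, and five times that bolus in balanced order, allowing pressure to recover between injections. The larger bolus helps distinguish weak sensitivity from inability to respond.

5. Record at a consistent time of day, express peak mean pressure relative to each animal's baseline, and test the genotype-by-dose interaction with mouse as a random effect. Separate tests within genotypes cannot show that they differ.

6. Read a deficit restricted to the smaller bolus as reduced sensitivity. If knock-ins fail at both, try a potent synthetic agonist and examine trafficking. Increase the smaller bolus if littermates do not respond, and decrease it if everything is maximal. Compare resting pressure and body weight before accepting the strain.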